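Prevalence estimators are meant to tell a clinic what share of its patients have dengue, without confirmatory tests. Several assume that blood measurements among the infected, and among the uninfected, are distributed as at the original site. They can read substantially high, probably because other local differences get counted as infections.

Evolutionary biologists similarly fit a variant's spread in continuous culture while assuming separate generations. For a strongly favoured variant, the curve fits well, but timing errors inflate the estimate of how often it arises. In both cases, the part of the model that can bend makes up for the part that cannot.

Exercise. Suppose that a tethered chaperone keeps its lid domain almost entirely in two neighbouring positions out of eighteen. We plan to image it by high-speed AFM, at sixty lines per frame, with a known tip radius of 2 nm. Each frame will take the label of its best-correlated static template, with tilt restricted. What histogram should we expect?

Solution. The unbending part is the single pose assumed for all sixty lines, which corresponds to identical sites or separate generations. State and tilt can bend, like prevalence or formation rate. Since the chaperone moves between lines, its outline is frayed, and correlation rewards matching that fraying at the lid's expense. Expect a histogram that is too broad, with occasional distant states resembling rare intermediates. The evidence is mainly simulated, and doesn't tell us how broad.

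A known tip and restricted tilt therefore don't make static matching reliable. Render training images one line at a time, drawing each displacement afresh from the initial pose. Begin with standard deviations of 0.9 nm laterally, 2.5° in tilt and 5° in-plane, capped at 1.2 nm, 5° and 10°. Train a classifier and denoiser using clean partners as targets for the latter. Build the histogram from the classifier's labels, and only then fit orientations.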